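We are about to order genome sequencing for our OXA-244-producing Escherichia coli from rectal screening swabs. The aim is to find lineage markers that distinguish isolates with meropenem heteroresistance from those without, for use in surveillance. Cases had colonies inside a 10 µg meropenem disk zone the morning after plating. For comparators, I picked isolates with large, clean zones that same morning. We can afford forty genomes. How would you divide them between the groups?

Hold the order until you have checked the comparators. OXA-244 belongs to the OXA-48 family, whose producers may show inner colonies only on the second day. Some comparators could be cases, which would blur any genetic difference.

1. Replate both groups on Mueller–Hinton agar with disks of 10 µg meropenem, alone and with 5 µg avibactam. Add a susceptible control.
2. Incubate at 37 °C, recording categories, colony counts and photographs at 18–20 hours. Treat clean zones as undetermined.
3. Continue to 40 hours and look for new colonies against the photographs.
4. Require a clear control zone, which argues against simple drug decay, and rerun otherwise. Colonies confined to the plain meropenem zone suggest enzyme dependence.
5. Count isolates with inner E. coli colonies at either time as cases. Draw comparators only from those clear at 40 hours.

Then divide the genomes as evenly as the groups allow. Late colonies are not well validated as heteroresistance, and clear zones can conceal rare cells, so check both groups by population analysis profiling and promptly compare colony and parent minimum inhibitory concentrations.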